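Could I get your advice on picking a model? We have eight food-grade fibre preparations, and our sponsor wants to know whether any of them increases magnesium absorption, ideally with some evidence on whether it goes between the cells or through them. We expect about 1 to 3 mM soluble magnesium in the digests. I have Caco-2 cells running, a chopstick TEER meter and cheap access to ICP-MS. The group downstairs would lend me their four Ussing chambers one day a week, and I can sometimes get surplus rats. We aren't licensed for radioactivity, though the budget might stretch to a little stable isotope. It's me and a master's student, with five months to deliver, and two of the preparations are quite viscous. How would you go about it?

I would screen all eight on Caco-2, then take the best two into rat tissue. Four chambers once a week can confirm a result but are too slow for screening.

Spend month one piloting with 21-day monolayers on 12-well inserts. Apply heat-inactivated digests matched for pH, osmolality and total magnesium, around 2 mM, and sample over two hours. Buy some magnesium-25, because magnesium released by cells can swamp the small flux, and equilibrate it with each digest beforehand. In months two and three, run triplicates on three passages against a fibre-free digest, measuring soluble magnesium too. Dilute all the fibres equally until the viscous pair pipette reliably, shake gently, and include a viscosity-matched methylcellulose control.

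For route, measure TEER and Lucifer yellow passage, then test hits from 0.5 to 10 mM magnesium in both directions. A linear, symmetrical increase suggests passage between cells, while a saturable, absorptive one suggests passage through them. Check LDH release, since bile damage can mimic enhancement.

Use month four for rat caecum or colon, leaving month five for repeats and writing. If rats don't turn up, clamp Caco-2 on Snapwells instead.

Fibres act largely through fermentation, so a negative digest screen won't rule out a benefit. Tell the sponsor now, and include filtered 24-hour faecal fermentation supernatants if you can get them.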